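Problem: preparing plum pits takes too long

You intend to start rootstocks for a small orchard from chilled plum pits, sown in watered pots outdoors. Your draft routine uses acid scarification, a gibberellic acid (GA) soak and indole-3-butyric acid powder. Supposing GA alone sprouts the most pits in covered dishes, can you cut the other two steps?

Try the shortcut in pots first. A dish winner can lose to a fuller treatment when stony seed goes into draining soil, although this is unconfirmed for plums.

From this year's pits, chilled alike, prepare untreated, GA, acid-plus-GA and complete-routine batches. Start about 70 of each in dishes and another 70 in your outdoor pots on the same day. Once emergence levels off, compare the pots. Skip the powder if acid plus GA matches the complete routine, and skip both extras if GA does. Otherwise, use whichever treatment fills the most pots.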